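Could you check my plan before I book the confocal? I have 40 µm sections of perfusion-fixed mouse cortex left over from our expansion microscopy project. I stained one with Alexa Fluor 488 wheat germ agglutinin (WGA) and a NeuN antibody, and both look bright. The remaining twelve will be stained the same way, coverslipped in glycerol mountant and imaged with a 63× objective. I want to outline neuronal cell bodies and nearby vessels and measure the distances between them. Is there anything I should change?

Images like these arise because WGA binds sugars on cell surfaces and in the extracellular matrix, carrying its dye to the boundaries you want to outline. The signal lasts as long as the lectin stays bound and the dye stays intact.

Trouble arises when such a section is anchored with Acryloyl-X, gelled, digested and expanded. That anchor reacts with amines, and WGA has few lysines, so much of it apparently washes out. For that work, you would use biotinylated WGA, add acrylamide-modified streptavidin before gelation and read out with a biotin-coupled dye. Labs report mixed results on this loss, so check it in a pilot if you later expand any sections.

Your sections go straight under a coverslip. They are never gelled or digested, so ordinary fluorescent WGA is the right reagent, and your bright test section is a fair guide. Go ahead as follows.

1. Permeabilize, block and stain the twelve sections with the concentrations and times that worked on the first.
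2. Include one section without WGA and one without primary antibody to show the background in each channel.
3. Wash thoroughly and mount with a spacer so that the coverslip does not compress the tissue.
4. Set laser power and gain on a mounted, stained section, avoiding saturation, and keep those settings throughout.
5. Collect a full-depth stack and check that both labels reach the center. If they do not, lengthen the incubations or analyze only the well-labeled depth.
6. Acquire the channels sequentially, identify neurons by NeuN, and outline their cell bodies and the neighboring vessels using WGA.
7. Measure distances with the calibrated voxel size, correcting axial distances if the immersion medium and mountant differ in refractive index.

You need no correction for retention or expansion, and you have no new reagents to order.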